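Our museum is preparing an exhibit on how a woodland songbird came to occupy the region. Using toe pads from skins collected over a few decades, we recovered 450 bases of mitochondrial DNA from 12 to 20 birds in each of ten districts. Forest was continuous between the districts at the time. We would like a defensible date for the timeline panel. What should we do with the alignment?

Differences between two sequences accumulate with time since their common ancestor, so a burst of colonisation leaves many pairs differing by similar amounts. A histogram of those differences can retain humps from two bursts. Arlequin's spatial expansion model can draw only one hump beyond zero, and may pass its test while ignoring another. Your panel could then omit an event or make the original spread several times too young.

1. Run that model for each variable district, since all have at least ten birds. Lay the prediction over the histogram and record which hump the time parameter τ follows.

2. Combine the districts into one histogram, even if they differ genetically. Any district may lack a hump by chance, but combining structured populations can add one, so look for each hump within several districts. These first two steps matter most.

3. If a single hump recurs and fits, keep τ with its bootstrap limits. If two recur, or the estimates form two clusters, keep them separate.

4. In that case, model both one and two colonisations in a spatial coalescent simulator such as SPLATCHE, which may need alteration. Let one grid fill, then seed an empty one with about 50 founders. Try 50 × 50 demes, carrying capacity 50, migration 0.1 and growth 0.2, adapting these to the bird. Time the events from your humps and copy your sample sizes.

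5. Judge each scenario against the data using the average and 95% envelope of 1,000 runs. Individual runs should reproduce the variety among districts. Nonsignificant Tajima's D or Fu's Fs does not exclude two expansions.

6. Convert supported humps using years = mode × g/(900μ), where g is years per generation and μ is mutations per site per generation. Display ranges covering districts and plausible rates.

Word any two-wave story tentatively, because evidence for this approach is thin. Long-separated lineages can leave similar humps, so map the haplotype groups and seek nuclear confirmation.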